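When can I believe a dark cell? I've been reading about sparse neuron labeling, in which a dilute driver vector turns on a fluorescent one. A dilution that suits hippocampus can leave infected cerebellar Purkinje cells unlit, probably because cell types differ in how readily the system starts.

Likewise, bacteria carrying a genetic memory switch can ignore a short pulse of inducer at the usual concentration, yet remember a stronger pulse of equal length. Their repressor is probably shut down faster. Both systems are capable, and both look incapable under an inherited dose.

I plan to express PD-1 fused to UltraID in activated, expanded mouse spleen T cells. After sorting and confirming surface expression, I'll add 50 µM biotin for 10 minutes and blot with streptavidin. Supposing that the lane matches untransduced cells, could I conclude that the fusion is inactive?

My biotin dose is borrowed from cell lines much as the driver dilution is borrowed from hippocampus, and my exposure is brief, like the bacterial pulse. Either could leave a working enzyme at background, so I might discard it wrongly. I could report only that those conditions gave no detectable labeling.

In expanded primary human T cells this pulse can fail, and the recommended start is 500 µM for 16 hours, or about 2 hours for time-resolved work. I only suspect that mouse cells behave similarly. To find out, I'll verify the fusion in a cell line, then test 50 and 500 µM for 2 and 16 hours in my T cells, keeping normal biotin-containing medium. If exposure is the limit, stronger conditions should lift the signal above no-added-biotin cultures, with bands distinct from a GFP-UltraID control.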